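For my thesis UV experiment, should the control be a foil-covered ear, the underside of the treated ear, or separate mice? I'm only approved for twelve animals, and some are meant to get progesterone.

Use separate sham-irradiated mice, with the covered ear as a secondary control. I'd run four sham, four UV and four UV plus progesterone, all of one sex, giving vehicle to the first two groups.

1. Randomize which ear is exposed, and check with a UV meter that the foil blocks the light. Tape the edges without squeezing the ear.
2. Compare the same surface between groups. The underside is a poor control because it differs anatomically, receives transmitted and reflected UV, and may lose dermal pigment as the top gains it, exaggerating the effect. Check both surfaces and their sum against shams.
3. Calculate exposed minus covered for each mouse, then compare those differences between groups.

Progesterone and systemic UV effects can darken a shielded ear, so step 3 measures only the local effect. If that's your whole question, six on progesterone and six on vehicle gives more power, but no untreated baseline. Baseline ear photographs give you a cheap check.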